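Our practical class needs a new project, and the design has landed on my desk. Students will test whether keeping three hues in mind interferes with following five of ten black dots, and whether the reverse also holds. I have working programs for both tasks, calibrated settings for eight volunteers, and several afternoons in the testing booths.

I should launch both tasks at once, display both probes at once, and only then tell the volunteer which single, randomly picked question to answer. Hues and target rings can share the opening 1.2 seconds. Simply running tracking between hue study and test would invite people to protect tracking and sacrifice memory, so even calibrated tasks could show a misleading one-way effect. Students will measure each task's drop from its solo baseline, using matching displays. Since the design has only small-sample support, they should plot every volunteer separately.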